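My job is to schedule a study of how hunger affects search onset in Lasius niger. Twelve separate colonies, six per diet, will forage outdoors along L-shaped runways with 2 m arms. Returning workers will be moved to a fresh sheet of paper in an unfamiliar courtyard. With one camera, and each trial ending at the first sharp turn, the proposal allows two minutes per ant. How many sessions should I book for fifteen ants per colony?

Pseudoreplication is what a reviewer would ask about first, but six colonies per diet gives me independent units to compare.

The arithmetic rests on when a trial is over, and we're ending it on an action that the trained route also requires. If an animal carries a route's directions with it, it can reproduce a corner where no corner exists. An observer waiting for it to lose its way will stop the clock too soon.

Our workers might leave the first arm's bearing simply to adopt the second's. I'd then be timing a step within homing, attributing any diet effect to search, and booking slots too short to reveal the mistake. Extra ants wouldn't recover the missing footage.

Veromessor pergandei can switch legs like this without a trail or a recognisable view, probably by keeping track of its own displacement. That evidence comes from one species and few colonies, so for Lasius I need a pilot before treating the first turn as search.

I'll film pilot ants for five minutes each, break their paths at turns over 60° maintained for 20 cm, and use a Rayleigh test on the headings that follow. Retracing should show up as clustering around the second arm's homeward bearing. I won't exclude ants that turn early, since a switch at 40–80% of the arm would come at only 0.8–1.6 m.

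For now, 180 ants at five minutes means fifteen camera hours, against the proposed six. I'll reserve eight three-hour sessions to allow for handling, plus the pilot, and shorten the trials only if an ample pilot sample shows headings already scattered after the first turn.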